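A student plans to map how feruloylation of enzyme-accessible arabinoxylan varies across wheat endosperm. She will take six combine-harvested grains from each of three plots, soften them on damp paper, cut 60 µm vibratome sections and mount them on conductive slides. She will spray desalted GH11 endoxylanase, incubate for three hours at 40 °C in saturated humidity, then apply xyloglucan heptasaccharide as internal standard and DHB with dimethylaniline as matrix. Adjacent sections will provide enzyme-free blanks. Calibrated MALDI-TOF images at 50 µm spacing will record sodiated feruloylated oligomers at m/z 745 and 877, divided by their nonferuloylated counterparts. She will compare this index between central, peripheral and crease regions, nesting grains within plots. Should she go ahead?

A combine-harvested grain is mature and dry, but it is still alive, and damp paper is its cue to germinate. If it stays warm and wet for a day or more, the embryo signals to the aleurone, which begins releasing enzymes that remodel arabinoxylan. These would reach peripheral endosperm before the centre and could create a regional difference in accessibility. Enzyme-free blanks would reveal free oligomers, but could miss altered polymer still in the wall. Brief or cold softening allows little of this, but neither time nor temperature is stated.

Once the xylanase is applied, released fragments spend three hours in a moist film and can diffuse. This may blur neighbouring 50 µm pixels, but without pooled condensation it is unlikely to erase differences between broad anatomical regions. Wheat xylanase inhibitors and dense arabinose substitution may also limit digestion locally. The ratio reduces the effect of overall yield, and her question is explicitly about the enzyme-accessible fraction, so incomplete digestion does not defeat it.

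The masses fit sodium adducts of four and five pentoses carrying one ferulate, with counterparts at m/z 569 and 701. Hexose oligomers from starch or glucan fall elsewhere, as does the internal standard, and the blanks will expose background peaks. Ferulate esters should survive the mild incubation and matrix application, while light-driven isomerisation leaves their mass unchanged. Feruloylated and plain oligomers may ionise differently, but that is acceptable for a comparative index measured within each pixel.

She should go ahead, with the single precaution of keeping the softening cold and short, roughly overnight at 4 °C for every grain. This limits the modest risk that early germination creates a peripheral gradient. I am fairly confident that the remaining steps will support the regional comparison as written.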